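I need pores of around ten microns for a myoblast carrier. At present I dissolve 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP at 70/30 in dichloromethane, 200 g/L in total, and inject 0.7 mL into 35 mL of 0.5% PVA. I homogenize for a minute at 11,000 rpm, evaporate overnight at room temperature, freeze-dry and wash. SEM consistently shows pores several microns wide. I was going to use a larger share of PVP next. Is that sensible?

Your 0.7 mL in 35 mL works out to 2% oil, which is where it should be. Bath loading becomes a concern when pores stay tiny because the ratio is outside a narrow range. For an 80/20 blend, that happens near 1%, where people land when trying to stay below dichloromethane saturation, and again from about 3%. You are within the useful 2–2.5% range, and your micron-scale pores agree with that.

So go ahead and increase the PVP. Make a 40/60 PLGA/PVP solution, using 80 mg of PLGA and 120 mg of PVP per milliliter. Keep the same oil and bath volumes, and mix, evaporate, dry and wash as you do now. You can expect pores of roughly ten microns or more. If they come out wider than you want, try an intermediate blend.

Measure several particles by SEM, and use FTIR to confirm that washing has removed the extra PVP. Then seed your myoblasts and count how many each particle holds.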